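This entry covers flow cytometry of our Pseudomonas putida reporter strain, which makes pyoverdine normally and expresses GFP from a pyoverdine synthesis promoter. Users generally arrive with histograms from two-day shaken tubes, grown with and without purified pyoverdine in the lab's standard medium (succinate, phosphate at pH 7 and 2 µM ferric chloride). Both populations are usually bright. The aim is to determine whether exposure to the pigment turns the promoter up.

1. **Leave the ferric chloride out of the medium.** It leaves untreated cells iron-limited, with the promoter already active. Pyoverdine then delivers iron and can dim the population even if it is an inducer.
2. **Pipette pyoverdine into acid-washed tubes of medium at 0, 1 and 10 µM.** Having it present first lets it bind iron before precipitates form.
3. **Supply iron as fresh ferrous sulfate at 2 µM.** This choice matters most, because it can keep synthesis off for two days despite aeration, with no chelator needed. Dissolve 27.8 mg of the heptahydrate in 100 mL water, filter at 0.2 µm, and immediately add 10 µL per 5 mL.
4. **Inoculate sparingly and shake for two days at room temperature.** Include ferric tubes to show how the salt shifts the baseline.
5. **Examine the undosed ferrous tube first.** It should be turbid, dim and nearly pigment-free. This behavior has limited validation, so find the lowest repressing iron dose if it is bright.
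6. **Compare median GFP within each salt.** A rise over the ferrous control indicates induction, although it does not establish the mechanism.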